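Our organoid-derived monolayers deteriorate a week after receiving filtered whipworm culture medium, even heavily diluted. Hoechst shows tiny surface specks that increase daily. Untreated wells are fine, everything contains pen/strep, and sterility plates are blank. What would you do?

I'd treat this as mycoplasma from the worm medium, since it passes 0.22 µm filters, resists pen/strep and won't grow on ordinary plates. Quarantine the cultures and run a mycoplasma PCR on that medium, treated wells and untreated wells. If negative, try broad 16S PCR and sequencing for another filterable bacterium.

If positive, discard the exposed cultures, that batch and any shared reagents, clean the hood and incubator, and restart from tested stocks. Reserve Plasmocin treatment (25 µg/mL for two weeks, retesting two weeks later) for irreplaceable lines.

For the next collection, wash the worms thoroughly. Mycoplasma can survive washing, so add ciprofloxacin at 10 µg/mL in the washes and 5 µg/mL throughout culture. These doses aren't established for whipworms, so compare mycoplasma, motility and the medium's activity with and without it. Filter at 0.1 µm, accepting some loss of larger vesicles. PCR each day's harvest before pooling or use, include identically processed worm-free medium with the same drugs, and repeat any experiments that used the suspect batch.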